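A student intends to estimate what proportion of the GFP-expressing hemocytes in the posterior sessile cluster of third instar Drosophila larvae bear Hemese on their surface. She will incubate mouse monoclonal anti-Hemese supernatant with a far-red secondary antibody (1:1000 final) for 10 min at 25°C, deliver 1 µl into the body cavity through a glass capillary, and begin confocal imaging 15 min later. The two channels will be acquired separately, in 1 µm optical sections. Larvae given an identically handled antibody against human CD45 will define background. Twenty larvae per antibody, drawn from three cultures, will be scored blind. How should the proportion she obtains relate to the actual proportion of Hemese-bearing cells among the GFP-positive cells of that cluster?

Antibody staining is normally done on bled or fixed cells, where it relies on exposed surfaces, washing and a motionless specimen. I want to know whether a living cluster is close enough.

Access looks good. Sessile hemocytes lie in shallow pockets against the body wall, open to hemolymph, without the enclosing matrix of the lymph gland. Antibody diffuses tens of micrometres in seconds to minutes, and 1 µl is comparable to the hemolymph volume, so dilution is modest. There is no wash, but roughly 1 µg/ml of free secondary should give little haze in a confocal section compared with label concentrated on a membrane.

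Could premixing change which cells stain? The secondary doesn't alter what the primary recognises. Excess unlabelled primary could dim the signal, but that should matter only for very weakly expressing cells. Complexes might also be engulfed by these phagocytes, but uptake would give puncta rather than surface rims, and the identically handled CD45 control would reveal it.

I expect her proportion to closely match the actual one, and to be high, since Hemese is broadly expressed on larval hemocytes. She should keep the larvae still so the channels register, and score rims above the CD45 background.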